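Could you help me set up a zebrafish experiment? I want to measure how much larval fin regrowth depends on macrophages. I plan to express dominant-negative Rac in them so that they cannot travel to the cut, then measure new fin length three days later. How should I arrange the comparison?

The usual comparison is blocked against normal larvae, but stalled cells can go on secreting and signaling. In fly embryos, trapping hemocytes can impair nerve cord condensation more than removing them. In your fish, that is a risk to check.

Add a macrophage-free group, verified across the whole body. Image about ten age-matched larvae per group, scoring regrowth, tissue damage and where macrophages collect. If blocked and cell-free fins regrow alike, either serves. If removal hurts more, look for escaping cells, distant signaling or depletion side effects. If blocking hurts more, take your estimate from removal.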